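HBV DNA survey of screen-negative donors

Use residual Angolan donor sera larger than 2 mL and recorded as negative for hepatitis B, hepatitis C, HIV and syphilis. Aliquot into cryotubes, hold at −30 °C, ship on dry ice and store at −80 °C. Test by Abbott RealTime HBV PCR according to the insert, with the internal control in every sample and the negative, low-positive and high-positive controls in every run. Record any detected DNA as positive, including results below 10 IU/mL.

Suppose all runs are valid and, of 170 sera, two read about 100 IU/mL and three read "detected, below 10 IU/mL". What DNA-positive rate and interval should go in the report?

My rule counts any detected DNA, so I have five positives among 170 sera. Three are too weak to quantify, and I should consider whether they belong in the numerator.

Could they be carryover? A trace from a very high-titre specimen could produce such a result, and a clean negative control doesn't exclude a sporadic event. But the strongest specimens here contain only about 100 IU/mL, so producing even a few IU/mL would require transferring a few percent of a sample's volume, far more than an aerosol carries. The high-positive control is a stronger potential source, but the assay uses sealed amplification and the negative controls are clean. Three separate contamination events seem unlikely unless the weak positives cluster beside that control, which the run maps will show.

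I also wonder whether results below 10 IU/mL are just noise. That limit concerns reliable measurement, and the assay can detect real DNA below it, although not on every attempt. Very low concentrations are exactly what I'd expect in occult hepatitis B among screen-negative donors. A negative repeat wouldn't disprove one of these results, and intermittent detection means some similarly infected donors may have been missed. The storage conditions should preserve the DNA, and valid internal controls argue against substantial inhibition.

I would report HBV DNA detected in 5 of 170 sera, or 2.9%, with an exact binomial 95% confidence interval of about 1.0% to 6.7%. I'd state that two were quantifiable at about 100 IU/mL and three were detected below 10 IU/mL, keeping all five in the main estimate as planned. I'd describe this as DNA positivity among donors recorded as screen-negative, since distinguishing occult infection from window-period infection or missed surface antigen would need further serology.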